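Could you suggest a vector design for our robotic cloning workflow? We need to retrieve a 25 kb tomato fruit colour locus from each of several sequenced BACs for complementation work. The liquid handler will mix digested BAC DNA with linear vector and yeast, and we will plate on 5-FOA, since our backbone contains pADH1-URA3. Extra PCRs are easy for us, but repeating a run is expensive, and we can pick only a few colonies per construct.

Most people would begin with 50 bp hooks inside the cassette, but these risk empty plates, and the roughly 130 bp capacity there rules out long ones. Instead, have the robot amplify 1 kb from each locus border and assemble these, in native orientation, so that they bracket all of pADH1-URA3. Open each vector at a unique site separating promoter from gene. Retrieval then swaps out the cassette, while 5-FOA removes cells that reseal it. The design is unproven in your format, so pilot one BAC and map the recovered plasmids first.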